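Anyone growing immune dendritic cells from mouse marrow would naturally assume that a culture with few of them after the standard week has failed. Yet one class of progenitor reaches its peak only in week three, probably because it must develop through several intermediates. The standard week simply suits a faster class.

The general point is that a negative result covers only the time for which somebody watched.

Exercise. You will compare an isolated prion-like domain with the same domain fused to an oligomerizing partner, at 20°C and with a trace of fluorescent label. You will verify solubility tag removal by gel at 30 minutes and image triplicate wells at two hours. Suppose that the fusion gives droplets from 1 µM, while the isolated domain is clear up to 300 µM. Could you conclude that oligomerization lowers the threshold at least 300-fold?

Solution. The claim rests on a single look at the weaker sample, and one look cannot separate "not yet" from "never". The fusion resembles the fast progenitor, the isolated domain the slow one, and the imaging session the one-week harvest. The ratio may therefore be inflated. The gel shows only that the protease has finished.

Fully cleaved, weakly interacting prion-like proteins can take 10–12 hours to show droplets, probably because they nucleate slowly. The threshold could lie inside your clear range, so no bound or fold change follows. Report "no droplets at two hours, threshold undetermined". Then repeat both series in chambers sealed straight after protease addition, at constant temperature, and compare them at the same time, no earlier than 12 hours. Check at 24 hours that neither threshold is still dropping.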